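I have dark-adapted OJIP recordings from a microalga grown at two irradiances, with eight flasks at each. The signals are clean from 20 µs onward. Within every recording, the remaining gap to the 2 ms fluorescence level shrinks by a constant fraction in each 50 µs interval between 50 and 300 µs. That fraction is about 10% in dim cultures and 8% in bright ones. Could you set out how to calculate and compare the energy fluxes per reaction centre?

The standard JIP-test suits these recordings. Comparisons across irradiances go wrong when photosystem II units exchange excitation to different degrees. That exchange gives the rise a sigmoidal start and depresses the calculated fluxes unequally, and the remedy is to multiply them by 1 + C, where C is each trace's curvature constant.

Your curves close a constant fraction of the remaining gap in equal times. They are therefore exponential, just as independent units would give. The observed rise at 100 µs equals the expected rise, making C zero in both treatments. The 10% and 8% describe different rates, which is what the ordinary calculation is meant to capture.

1. From each recording, take the fluorescence at 50 µs (F50), 300 µs (F300) and 2 ms (FJ), together with the maximum (Fm).

2. Work out the maximum trapping yield, φ = 1 − F50/Fm.

3. Express the J step as VJ = (FJ − F50)/(Fm − F50).

4. Find the initial slope, M0 = 4(F300 − F50)/(Fm − F50). The factor of four converts the 250 µs interval to one millisecond, so start from F50 even though you have earlier points.

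5. Calculate trapping as TR/RC = M0/VJ and absorption as ABS/RC = (TR/RC)/φ.

6. Calculate electron transport as ET/RC = (TR/RC)(1 − VJ) and dissipation as DI/RC = ABS/RC − TR/RC.

7. Average any repeat recordings within a flask, and compare the treatments with flasks as replicates. Report each difference with a confidence interval.

Make sure both sets were recorded at the same pulse intensity, because the rate of the rise depends on it. In your methods, state that the early rise was exponential in both treatments and that you used the standard equations. You can then interpret the fluxes as ordinary JIP-test estimates.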